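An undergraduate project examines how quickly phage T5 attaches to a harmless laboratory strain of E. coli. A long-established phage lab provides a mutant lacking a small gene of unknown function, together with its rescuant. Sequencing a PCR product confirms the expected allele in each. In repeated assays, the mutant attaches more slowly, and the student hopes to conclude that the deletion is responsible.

Question 1. What does that conclusion take for granted?

Answer. It assumes that the phages match everywhere else. Purification, propagation or a swapped tube can leave partners differing at a dozen or more protein-altering sites, whatever the donor's reputation. How frequently this happens is poorly known. A PCR product misses distant changes, and every repeat assay includes them.

Question 2. How should the student test the assumption?

Answer. She should obtain whole-genome reads from her own assay stocks, align them to the same reference, and compare all variants, including large deletions and foreign DNA. Each variant's frequency is its supporting read count over the total there. A genuine rescuant retains essentially all of the mutant's near-fixed variants beyond the repair. If only the deletion distinguishes them, her conclusion is supported.

Question 3. Suppose both carried a polymerase substitution, but only the mutant had an altered tail protein. What would follow?

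Answer. The shared substitution could not alone explain slower attachment, but the tail change might. She should withhold attribution until a pair remade from one clone has been sequenced and assayed.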